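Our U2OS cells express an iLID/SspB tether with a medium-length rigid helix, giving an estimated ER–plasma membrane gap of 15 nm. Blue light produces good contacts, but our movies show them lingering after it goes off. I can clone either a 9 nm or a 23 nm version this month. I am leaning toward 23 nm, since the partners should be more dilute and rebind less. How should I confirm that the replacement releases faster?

Clone the 9 nm version. Lengthening a rigid spacer makes contacts dissolve more slowly and leaves more behind, so the dilution argument points you the wrong way. The 23 nm version should give quicker formation and bigger islands while worsening your problem. Extra reach may recruit more tethers, although that explanation is unproven.

To confirm the improvement, image the short and current versions at matched expression and light dose. Apply top-hat filtering and Otsu thresholding to the plasma membrane channel, discard pre-existing internal spots, and track contact area from its baseline, A₀. Use only non-activating light during recovery, and record until the trace flattens. Even a short tether takes several minutes to recover halfway.

Fit the decline as P + (A_peak − P)exp(−k_off·t), allowing P to vary. Look for both a smaller half-time, ln2/k_off, and a smaller residual, (P − A₀)/(A_peak − A₀).

Expect slower onset and smaller puncta in exchange. Narrow gaps also largely exclude STIM1 and Kv2.1, so image any protein you need there directly. MAPPER labels narrow and wide contacts alike and will not warn you.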